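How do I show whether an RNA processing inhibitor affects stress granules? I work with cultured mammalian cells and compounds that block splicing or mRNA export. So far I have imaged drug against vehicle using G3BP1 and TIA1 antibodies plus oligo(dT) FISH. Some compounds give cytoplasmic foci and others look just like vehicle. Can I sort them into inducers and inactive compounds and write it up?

Either label could be wrong. Your markers also stain other assemblies, and an apparently inactive compound may be a strong suppressor, since unstressed controls have almost no granules to lose.

First, identify the foci, using arsenite granules as a positive control.

1. Co-stain G3BP1 or TIA1 with eIF3b, eIF4B and RPS6, and score each by line profile.
2. Apply cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by trapping mRNA in polysomes.
3. Pretreat with ISRIB (5 μM, 3 h), and measure phosphorylated relative to total eIF2α.

Madrasin foci lack those three markers, withstand both drugs and form without extra phosphorylation. Call such foci, and untested ones, "stress-like granules". Judge the tests together, because noncanonical granules can lack eIF3 or bypass eIF2α. Madrasin foci have not been shown to result from splicing inhibition.

Next comes the experiment that decides the direction of the effect.

4. Run vehicle and drug, each with and without arsenite (0.25 mM, final 30 min). Sustained splicing inhibition can nearly eliminate assembly.
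5. Measure granule area and percentage of positive cells at several pretreatment times, since granules may shrink before disappearing. Nest areas within experiments for statistics.
6. Confirm with a mechanistically different inhibitor, a knockdown such as SF3B1, and another stressor such as thapsigargin.

Finally, test the probable explanation, a shortage of cytoplasmic mRNA.

7. Verify that arsenite still raises eIF2α phosphorylation, that cytoplasmic mRNA falls by FISH, and that washout restores assembly.
8. Check transcription with ethynyluridine, because blocking it also suppresses granules.
9. Transfect mRNA and look for partial rescue. Include transfected cells without arsenite, as mRNA alone can induce granules in up to half of cells.

The evidence rests mostly on one human cancer line, so titrate doses and times in yours. With your present data, report only which compounds induce puncta containing the markers you stained.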